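A parasitologist might assume that two media supporting equal growth will give equal drug sensitivity. But when fosmidomycin blocks a lipid-making pathway in malaria parasites, they salvage a substitute from plasma, so the drug looks weaker in whole plasma than in lipid-depleted plasma. A reserve that is normally unneeded can conceal how much has been disabled.

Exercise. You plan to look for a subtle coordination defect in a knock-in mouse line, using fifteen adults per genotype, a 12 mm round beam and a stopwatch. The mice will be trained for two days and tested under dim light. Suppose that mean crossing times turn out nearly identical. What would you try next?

Solution. The stopwatch, like the growth assay, registers success without revealing its source. An unchanged result could mean either that nothing is broken or that a reserve has taken over. Here walking corresponds to making the lipid, and crawling to salvaging it. Impaired mice sometimes crawl at about a healthy walking pace, in which case adding animals would only reinforce a mistaken verdict of normal coordination. The beam may also be too easy, which the analogy can't tell you.

Repeat the test on video at 12, 10, 8 and 6 mm, with three trials each. Keep the whole range, because some deficits appear only at intermediate sizes and others only at the smallest. With genotypes concealed, first assign every trial to walking, crawling (belly dragged or sides clasped) or failure. Compare walked trials as a share of each mouse's attempts, then times and slips by style, at each diameter. Since not every laboratory finds this masking, check for it by setting crawled times beside walked times from the same beam.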